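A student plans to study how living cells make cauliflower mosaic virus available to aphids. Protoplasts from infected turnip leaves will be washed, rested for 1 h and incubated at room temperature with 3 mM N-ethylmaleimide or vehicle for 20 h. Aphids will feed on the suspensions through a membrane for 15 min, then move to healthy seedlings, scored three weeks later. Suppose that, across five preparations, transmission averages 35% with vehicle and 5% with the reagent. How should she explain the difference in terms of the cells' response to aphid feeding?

She cannot attribute the difference to a response to aphid feeding, because the treated cells are almost certainly dead before the aphids arrive. N-ethylmaleimide enters cells and irreversibly alkylates thiols on glutathione and countless proteins. At 3 mM it disrupts metabolism within minutes, and fragile protoplasts would face it for 20 h. Aphids acquire this virus poorly from broken cells, so death alone could explain the fall from 35% to 5%. The vehicle control does not share this damage, and five preparations simply repeat it. She should try lower doses for minutes, wash out the reagent, and compare transmission only where fluorescein diacetate staining shows similar viability at feeding.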